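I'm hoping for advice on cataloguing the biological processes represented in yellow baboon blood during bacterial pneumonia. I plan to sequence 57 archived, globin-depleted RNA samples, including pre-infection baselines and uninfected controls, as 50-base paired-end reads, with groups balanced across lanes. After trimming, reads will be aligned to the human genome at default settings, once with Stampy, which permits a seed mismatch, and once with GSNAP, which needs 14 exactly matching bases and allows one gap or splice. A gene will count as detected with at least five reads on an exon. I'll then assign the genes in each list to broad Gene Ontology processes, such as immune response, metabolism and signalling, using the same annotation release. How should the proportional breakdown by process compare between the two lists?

Your breakdown responds to which genes clear five reads and how those genes are annotated. Once a gene passes, it makes no difference whether it has ten reads or ten thousand, so the aligners can differ considerably in mapping rate while producing much the same list.

The main risk is that GSNAP's exact-match requirement loses divergent baboon reads, particularly from fast-evolving immune genes. Baboon and human exons differ by roughly 2 to 6%, or one to three mismatches per read. Two mismatches in 50 bases always leave an exact stretch of at least 16, and three or four usually leave one of 14. Trimming narrows that margin somewhat, but an expressed gene offers many reads, including some from conserved stretches. Losses should therefore concentrate in weakly expressed or unusually divergent genes. To move a category from 10% to 8% of a 12,000-gene list, you would have to lose roughly 250 of its genes selectively, which is unlikely.

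The opposite risk is that Stampy's tolerance lets reads land on paralogues or pseudogenes, making silent genes appear detected. GSNAP, meanwhile, will recover some junction reads that Stampy handles poorly. These effects change the edges of the lists, but they are spread across processes, and many pseudogenes have no process annotation anyway.

You should expect nearly the same proportional breakdown from both, with broad categories probably agreeing to within roughly a percentage point, even if the totals differ. Any real discrepancies are likelier in small, divergent families such as MHC genes. Bear in mind that healthy blood would give a very similar breakdown, because most of these genes are detectable with or without infection. The pneumonia response will show up in expression changes against your baselines and controls.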